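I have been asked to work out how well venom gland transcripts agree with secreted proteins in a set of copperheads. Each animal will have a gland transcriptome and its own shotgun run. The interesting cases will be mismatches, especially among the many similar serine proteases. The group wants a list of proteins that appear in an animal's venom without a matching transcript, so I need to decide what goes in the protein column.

Two unique peptides might manufacture mismatches. A venom metalloproteinase can show such peptides without its gene, so I should check these proteases too. Across animals, I'll compare the same peptides' abundance and their coverage, ignoring shared or never-detected sequence. Faint, scattered matches will mean probably absent, though very low expression would look identical. If we switch to mixed tandem mass tag batches, I'll drop coverage and compare intensities with known negatives in each batch. I'll list a mismatch only when the signal is strong and an independent check supports it.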